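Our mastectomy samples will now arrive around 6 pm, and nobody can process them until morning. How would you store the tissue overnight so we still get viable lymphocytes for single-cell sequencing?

I'd keep the tissue in pieces, submerged in cold storage medium at 4 °C, and dissociate it first thing in the morning. Lymphocytes generally tolerate 14 to 16 hours like this well. MACS Tissue Storage Solution or HypoThermosol would be my first choice, though RPMI with HEPES and 10% FBS is usually adequate for one night.

1. Leave labeled, prefilled tubes in the fridge for whoever receives the sample, and make sure pathology knows that your portion must stay out of formalin.
2. Get the tissue cold promptly, ideally within 30 to 60 minutes of excision. If someone can, have them trim off fat and cut large pieces to about 5 to 10 mm, without mincing.
3. Use at least ten volumes of medium, and keep the tube away from the back of the fridge, where it could freeze.
4. In the morning, mince and digest in about 1 mg/ml collagenase IV with 50 to 100 µg/ml DNase I for 30 to 45 minutes at 37 °C. Spin down the storage medium too, as some lymphocytes escape into it.
5. Filter at 70 µm, lyse red cells if needed, and sort live CD45+ cells or use dead cell removal beads. Aim for over 80% viability at loading.

If someone can spare 20 minutes that evening, you could instead slow-freeze 1 to 2 mm fragments in CryoStor CS10 or FBS with 10% DMSO. That costs some yield, but is better for Friday arrivals or batching patients. Avoid snap freezing and RNAlater, as neither leaves viable cells.

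Expect to lose neutrophils and see some shift in stress genes, so record the storage time and handle all samples alike, including matched blood where practical. If you'll compare these with earlier fresh samples, split one daytime specimen and process half immediately and half the next morning to see what the delay changes.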